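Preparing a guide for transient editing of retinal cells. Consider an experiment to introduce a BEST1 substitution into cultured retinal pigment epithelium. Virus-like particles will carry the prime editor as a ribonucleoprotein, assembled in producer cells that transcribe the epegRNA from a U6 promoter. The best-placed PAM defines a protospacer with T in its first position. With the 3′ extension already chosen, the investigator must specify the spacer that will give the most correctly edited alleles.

Editing by particles depends on a small, unreplenished supply of complexes, in which the epegRNA is usually limiting. Prepending the customary G for U6 probably weakens loading and can reduce editing about three- to fivefold at some loci. The spacer should therefore remain 20 nucleotides long. Retain the T, ideally build a second version replacing it with G, and verify that cloning adds nothing. Because evidence is limited and neither design always wins, compare both with the 21-nucleotide form at matched particle doses below saturation.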